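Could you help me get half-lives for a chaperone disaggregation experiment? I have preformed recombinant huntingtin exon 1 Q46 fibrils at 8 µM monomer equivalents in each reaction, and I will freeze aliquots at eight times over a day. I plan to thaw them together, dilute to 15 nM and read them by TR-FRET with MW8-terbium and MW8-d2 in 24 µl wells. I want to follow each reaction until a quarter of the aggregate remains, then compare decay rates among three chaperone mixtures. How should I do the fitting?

Change the dilution before you think about fitting. MW8/MW8 TR-FRET detects these aggregates only above roughly 40 nM monomer equivalents and spans about two log units. At 15 nM, even time zero would probably read as blank, and your half-lives would be fitted to noise.

1. Work backward from the last point. The starting concentration multiplied by the smallest remaining fraction should be several times the detection limit. Starting at 800 nM in the well leaves 200 nM when a quarter remains.
2. Scale the antibodies. A 6 µl well takes 1 ng MW8-terbium and 10 ng MW8-d2, so your 24 µl wells need 4 ng and 40 ng.
3. Resuspend each aliquot and dilute it fivefold in buffer containing albumin and Tween-20. Combine 12 µl with 12 µl antibody mix, incubate for one hour at room temperature and read at 665 and 615 nm.
4. Try this on spare fibrils first, titrating twofold from a few micromolar to about 20 nM. The 40 nM figure rests on little evidence and may shift with labeling, reader and fibril structure. Your own limit is the concentration giving the blank mean plus three standard deviations. Confirm that the response is proportional from 200 to 800 nM. If dilution raises the signal, suspect antigen excess and start lower.
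5. Include uncleaved fusion protein and cleaved Q16, which should give little signal, and a fibril reaction without chaperones.
6. Convert the 665/615 ratios to concentrations using your titration, and divide by time zero. If the decay is exponential, fit fraction = exp(−kt) and calculate the half-life as ln(2)/k. Report points below the limit as such, never as zero.

If you later need to follow the last few percent, use the washed electrochemiluminescence assay, in which the same pair reaches picomolar levels. Dilute much further for that format, because unaggregated protein starts to register at low nanomolar concentrations.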